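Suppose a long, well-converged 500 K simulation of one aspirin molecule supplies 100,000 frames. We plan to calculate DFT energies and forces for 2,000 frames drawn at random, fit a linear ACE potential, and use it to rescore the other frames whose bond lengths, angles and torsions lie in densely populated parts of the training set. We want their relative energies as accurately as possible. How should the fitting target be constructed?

Every frame contains the same atoms, so its DFT energy is a large constant plus a small geometry-dependent part:

E(x) = C + u(x).

Averaging over the training frames gives Ē = C + ū. Subtraction removes the constant:

y(x) = E(x) − Ē = u(x) − ū.

Forces are derivatives of energy, so they are unchanged. With basis functions B, coefficients c, a force weight w and a smoothness penalty, we minimize

Σ[y − c·B]² + wΣ‖F + ∇(c·B)‖² + λ‖Γc‖².

The prediction is Ē + c·B(x), and Ē cancels between any two frames.

The choice of constant does affect the fitted coefficients, which matters when ACE leaves its data. A mean-referenced model predicts an unphysical energy drop at unsampled values of azobenzene's central dihedral. For extrapolation, one therefore fixes the one-body terms to isolated-atom energies.

Here, however, the frames to be scored come from the training distribution and lie in its well-populated regions. The task is pure interpolation, where mean referencing gives slightly lower errors. We therefore subtract Ē, choose λ by validation, and rescore the frames.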